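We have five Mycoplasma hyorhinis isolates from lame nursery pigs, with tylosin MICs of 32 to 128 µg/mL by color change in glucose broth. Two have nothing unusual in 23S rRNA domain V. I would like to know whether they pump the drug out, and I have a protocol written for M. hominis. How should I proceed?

Compare MICs with and without the efflux inhibitor reserpine, but first find a dose your isolates tolerate. The 20 µg/mL used in M. hominis inhibits growth of your organism's relative, M. hyopneumoniae. Slower growth means less acid, so wells can stay red and mimic restored susceptibility. In that species, 5 µg/mL can spare growth yet lower macrolide MICs several hundredfold. The evidence covers one laboratory lineage, so for M. hyorhinis it is only a starting point.

1. Incubate about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine, using equal DMSO and no tylosin.
2. Keep the highest dose that changes color together with the control. Go lower if even 5 lags.
3. Confirm overlapping growth curves in susceptible and resistant isolates by daily colony counts on drug-free agar for four days.
4. Run paired MICs, giving every isolate reserpine-only and solvent-only wells.

Divide the MIC without reserpine by the MIC with it. A repeatable ratio of four or more supports efflux without identifying a pump. An unchanged MIC cannot exclude it.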